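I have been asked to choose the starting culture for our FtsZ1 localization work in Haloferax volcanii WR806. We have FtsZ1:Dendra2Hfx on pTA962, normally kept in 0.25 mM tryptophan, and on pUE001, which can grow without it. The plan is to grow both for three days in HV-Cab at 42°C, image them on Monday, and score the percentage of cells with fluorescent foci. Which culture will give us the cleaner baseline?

That percentage won't choose for me. In stationary phase, most cells have foci in both cultures, even though one has had no inducer, so I would get something close to a tie.

What differs is the kind of focus. Uninduced pUE001 cells hold several small spots, whereas induced pTA962 cells typically hold one large focus about ten times brighter. The small spots disappear within 12 hours of regrowth without tryptophan. With pTA962 regrown in tryptophan, I should expect foci in about half the cells even at 18 hours. So I need brightness measurements, and I need Tuesday on the microscope too.

1. I will keep the pUE001 strain free of tryptophan from the first preculture. WR806 cannot make its own, but trpA on this plasmid restores synthesis. The medium gets 0.45 mM uracil and 0.16 mM thymidine.
2. Alongside it, I will grow the pTA962 strain in its usual 0.25 mM tryptophan, plus supplemented plasmid-free cells for background.
3. On Monday, I will find settings that reveal the dim spots without saturating the bright ones, and lock them for all samples.
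4. I will record spot number, size and brightness as well as the percentage of cells with foci. Normal rings get their own column.
5. That evening, I will dilute each culture into fresh matching medium, then image again 12 to 18 hours later.

Regrowth costs signal, so faint midcell rings are all I should expect from pUE001 at 18 hours. As for the bright foci, continuous induction may be responsible, or the higher output of pTA962 may be. My comparison changes both together, and the way to a low baseline is the same either way.

I will recommend pUE001, never given tryptophan and regrown for 12 to 18 hours.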